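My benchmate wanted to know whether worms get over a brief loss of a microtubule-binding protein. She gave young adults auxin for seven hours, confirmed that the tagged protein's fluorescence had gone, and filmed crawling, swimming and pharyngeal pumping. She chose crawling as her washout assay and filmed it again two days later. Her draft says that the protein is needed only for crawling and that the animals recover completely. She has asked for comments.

Neither claim is supported yet. Swimming and pumping were examined only at hour seven, when they might still have been within their lag after protein loss. Nobody checked when fluorescence returned, so the true depletion may have lasted days. Either behaviour could have failed unobserved while crawling improved.

The most useful addition is an onset curve for all three. She should expose young adults continuously for a range of times between about 1 and 24 hours, arranged to finish at the same age. An onset later than seven hours would explain a normal film at removal and warn of trouble afterwards.

She should then repeat the pulse, collecting fluorescence and all three behaviours at 0, 24 and 48 hours off auxin, each with age-matched controls. Untreated tagged worms with and without TIR1 will reveal any baseline leak.

The revised draft should give each behaviour its own verdict: unaffected, recovering, persistently impaired or delayed in onset. If a defect emerges while fluorescence is still dim, its reversibility remains open, because that function may need more protein than has returned.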